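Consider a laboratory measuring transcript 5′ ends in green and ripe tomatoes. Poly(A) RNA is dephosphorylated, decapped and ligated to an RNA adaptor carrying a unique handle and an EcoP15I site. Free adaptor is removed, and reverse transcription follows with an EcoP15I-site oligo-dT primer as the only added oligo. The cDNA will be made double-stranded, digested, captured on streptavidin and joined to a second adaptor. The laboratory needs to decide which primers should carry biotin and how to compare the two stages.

Most workers would biotinylate only the primer matching the 5′ handle and leave the oligo-dT unmodified. That is the right choice here.

There is a reason to add 5′ biotin-TEG to oligo-dT when such libraries are made by template switching. Limited evidence indicates that it then suppresses byproducts containing the primer's sequence, perhaps by stopping reverse transcriptase from copying to the primer's end and jumping onto the switching oligo. In the tomato preparation, the handle is ligated to RNA beforehand, and the reaction contains no switching oligo. That route to an amplifiable artifact is absent, and a second biotin would merely load the beads with poly(A) ends.

Proceed by making the second strand with the biotinylated handle primer. Digest, capture, ligate the second adaptor and amplify between it and the handle. Purify the product corresponding to both adaptors and a tag of about 25 bases, then sequence and map it. Divide each gene's count by the total mapped tags and multiply by one million, with no length term. Confirm selected ripening differences by qRT-PCR.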